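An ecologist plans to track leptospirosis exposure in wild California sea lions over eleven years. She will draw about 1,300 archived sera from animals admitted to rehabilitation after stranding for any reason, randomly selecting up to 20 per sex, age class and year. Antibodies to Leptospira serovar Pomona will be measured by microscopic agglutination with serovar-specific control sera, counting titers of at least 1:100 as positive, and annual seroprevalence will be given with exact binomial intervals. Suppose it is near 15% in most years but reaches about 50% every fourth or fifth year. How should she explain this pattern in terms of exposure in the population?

The tempting reading is that half the population has been exposed in peak years, against 15% in between. However, these animals entered the sample by stranding, and leptospirosis causes kidney disease that makes sea lions strand. Those cases usually have high antibody titers, so the chance of being sampled depends on the very thing being measured.

This effect could be large enough to produce most of the peak. As a rough illustration, suppose 100 animals strand for other reasons each year and 15 are seropositive. Adding 70 seropositive leptospirosis cases gives 85 of 170, or 50%. In a population of a couple of hundred thousand, those extra cases could arise with only a modest change in overall exposure. The bias also does not cancel between years, because it is strongest during outbreaks. Random selection within sex and age classes preserves it, and exact binomial intervals describe only sampling error.

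The timing is still informative, since a surge of seropositive strandings most plausibly reflects more leptospirosis in the wild. A cycle of outbreaks, followed by immunity and then replenishment of susceptible young animals, would fit the spacing. However, eleven years contain only two or three peaks, and these data cannot establish that mechanism.

To estimate exposure, she should use admission records to analyse separately the animals that stranded for apparently unrelated reasons, such as trauma or entanglement, and ideally compare them with sera from free-ranging animals. If those groups also peak strongly, widespread exposure is supported.

She should describe the pattern as consistent with leptospirosis outbreaks every four to five years, with seroprevalence reaching about 50% among the stranded animals sampled. The peaks probably overstate exposure in the wild population, and the true size of its rise cannot be determined from these figures alone.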